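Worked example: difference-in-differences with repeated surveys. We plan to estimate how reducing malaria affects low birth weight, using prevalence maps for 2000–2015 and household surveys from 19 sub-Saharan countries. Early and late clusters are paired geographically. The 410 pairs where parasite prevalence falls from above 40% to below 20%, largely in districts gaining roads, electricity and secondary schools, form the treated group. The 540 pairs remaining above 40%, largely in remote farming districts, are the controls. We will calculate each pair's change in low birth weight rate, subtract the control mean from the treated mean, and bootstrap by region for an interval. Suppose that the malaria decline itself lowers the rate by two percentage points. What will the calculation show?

Your calculation responds to anything that changes low birth weight differently in the two groups. Subtraction removes fixed differences between places and trends they share, but it isolates malaria only if both groups would otherwise have improved equally.

Here the treated districts are also gaining roads, electricity and schools, while the controls remain largely remote. Those gains tend to bring better maternal nutrition, more antenatal care and fewer adolescent pregnancies, all of which can reduce low birth weight. If malaria had no effect at all, you would still expect the treated group to improve more. Geographic pairing does not prevent this, because it compares each place with its earlier self, and the development happens between those visits.

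The extra improvement need only be one percentage point to inflate your answer by half. Against a rough baseline of 10 to 15%, that is quite plausible over fifteen years. For illustration, if controls fall by one point and treated areas fall by that point, two from malaria and another 1.5 from development, you would report 3.5 points. Bootstrapping by region would simply put an interval around that biased figure.

Roads may also bring more births into facilities, changing whose weight is recorded. Adding poorer, higher-risk babies could hide some improvement, so check the weighed fraction by group and period, though there is no reason to expect the two biases to cancel.

The calculation will most likely show a reduction larger than two percentage points, combining the malaria effect with development, and the excess cannot be determined from these facts. Match treated to control pairs on both early and late wealth, maternal education, electricity, urbanisation and access to care, and check earlier trends where surveys allow. If few persistently malarious districts developed similarly, restrict the estimate to those with comparable matches, or report the contrast as the joint effect of malaria decline and development.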